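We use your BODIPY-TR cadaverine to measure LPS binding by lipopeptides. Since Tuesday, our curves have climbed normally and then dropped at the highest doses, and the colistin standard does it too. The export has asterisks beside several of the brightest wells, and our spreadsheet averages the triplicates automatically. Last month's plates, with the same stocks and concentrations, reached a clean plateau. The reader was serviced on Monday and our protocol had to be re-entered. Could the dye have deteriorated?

Dye deterioration is unlikely. The re-entered protocol probably has a higher gain, saturating the detector. Asterisks commonly mark overflow, and your spreadsheet may be treating those wells as zeros or dropping them, pulling the averages down.

- Check the raw values and averaging formula for the flagged wells.
- Restore last month's settings, including wavelengths (about 580 nm excitation and 620 nm emission). Servicing can change sensitivity, so set the gain to put your brightest well at about 70–80% of full scale, then keep it fixed.
- Reread a plate. A restored plateau confirms saturation. If the drop persists without flags, rotate the plate 180 degrees to check for misalignment and report any positional effect to the engineer.

Repeat the affected runs, since saturated readings cannot be recovered, and make the spreadsheet flag nonnumeric entries.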